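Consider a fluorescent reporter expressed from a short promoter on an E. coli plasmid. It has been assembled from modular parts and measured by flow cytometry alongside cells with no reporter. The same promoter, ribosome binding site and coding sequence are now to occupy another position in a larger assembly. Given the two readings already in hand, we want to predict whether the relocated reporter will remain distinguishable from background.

Treat the upstream scar as part of the promoter. RNA polymerase contacts DNA ahead of the -35 box, so changing those four bases can alter transcription tenfold or more.

Measured fluorescence is autofluorescence plus reporter signal. In units of autofluorescence, a reading B contains B - 1 of signal. Weakening expression f-fold therefore gives 1 + (B - 1)/f. Assuming that identical parts behave identically sets f to 1 without justification. Since f depends on both promoter and scar, allow f = 10 until measured.

If that leaves too little margin, keep the junction or displace the scar with a spacer. The spacer then becomes the contacted DNA, so designing it to look neutral is unreliable, and it must be chosen by measurement. In the worst junction, insert 36 random bases before the promoter, screen about two 96-well plates against the original geometric mean, and retest and sequence the matches. Keep spacer and promoter together thereafter. Contacts can extend further, and few promoters have been tested, so verify the final assembly.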